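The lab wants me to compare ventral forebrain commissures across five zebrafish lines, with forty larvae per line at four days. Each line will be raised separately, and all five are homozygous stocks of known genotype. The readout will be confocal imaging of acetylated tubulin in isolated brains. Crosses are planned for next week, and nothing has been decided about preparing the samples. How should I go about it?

Losing track of individual genotypes would ordinarily be a worry, but with known stocks I only need to label five tubes. More important is that I must extract the same delicate part two hundred times. Doing anything singly on that scale turns minutes into days. It is better to make the surrounding material give way all at once, if the initial preservation allows it.

Were I to reach for paraformaldehyde as usual, I would be signing up for nearly seventeen hours of dissection, at some five minutes a larva. I might well end up comparing too few fish per line.

Trichloroacetic acid (TCA) offers a way out. Larvae fixed in it disintegrate after a brief collagenase treatment, while their brains hold together. It precipitates proteins instead of linking them, which probably leaves the connective tissue vulnerable. Some antigens and bright-field features are poorly preserved, but acetylated tubulin shows axons in detail.

Each line will get 2% TCA overnight at 4°C, made in phosphate-buffered saline (PBS) with 1% Triton X-100. I will wash, rock in 1 mg/mL collagenase in PBS, wash to stop, and swirl the brains free. Beforehand, I will try 10, 15 and 20 minutes of digestion on spares at room temperature, and adopt the time giving the most intact brains with continuous commissures.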